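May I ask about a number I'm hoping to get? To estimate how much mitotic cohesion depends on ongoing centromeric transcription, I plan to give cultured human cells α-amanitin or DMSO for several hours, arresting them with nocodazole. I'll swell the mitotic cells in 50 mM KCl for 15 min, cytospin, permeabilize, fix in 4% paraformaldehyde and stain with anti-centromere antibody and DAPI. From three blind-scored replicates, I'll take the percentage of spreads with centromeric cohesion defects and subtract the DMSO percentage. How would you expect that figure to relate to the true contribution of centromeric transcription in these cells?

I start with what the spread assay relies on. It was developed for cultured mammalian mitotic cells that swell readily and whose sister centromeres stay paired through hypotonic treatment. Nocodazole-arrested human cells fit that description. Swelling and spinning may separate a few weakly joined sisters, but the DMSO cells provide the handling baseline. Nocodazole also removes spindle pulling, so cohesion fatigue should contribute little.

Could blocking polymerase II everywhere deplete cohesin or its protectors instead? To explain the result, one of them would have to fall below a functional threshold within several hours. Cohesin is abundant and long-lived, and the cells reaching mitosis in that window have mostly established cohesion already. Sgo1 and sororin turn over with the cell cycle, but are destroyed mainly at or after mitotic exit, which these cells haven't reached, and existing messages can still be translated. I would expect depletion to be minor here, although it would matter with a day-long treatment. Since most gene transcription shuts down in mitosis while centromeric transcription persists, the centromere is the likeliest site of a prompt effect.

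I also wonder about delivery, because α-amanitin acts readily on polymerase in extracts but enters most intact cells slowly. A low dose could leave much transcription running. Several hours at roughly tens of micrograms per millilitre should give substantial inhibition, which a drop in alpha-satellite RNA or nascent centromeric labelling would confirm.

With an effective dose, I expect a positive difference that reasonably estimates the contribution of ongoing centromeric transcription, perhaps a little low if inhibition is incomplete. I wouldn't expect protein loss to inflate it appreciably. I'd report it as the percentage-point increase in cells with cohesion defects over that arrest period, since the assay counts affected cells and doesn't measure the fraction of cohesive strength lost.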